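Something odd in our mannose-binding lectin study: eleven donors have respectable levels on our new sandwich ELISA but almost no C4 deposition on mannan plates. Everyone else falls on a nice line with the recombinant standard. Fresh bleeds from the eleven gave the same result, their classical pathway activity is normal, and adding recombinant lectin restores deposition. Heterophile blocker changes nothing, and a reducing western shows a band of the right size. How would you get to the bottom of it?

My bet is that these donors carry MBL2 structural variants, making poorly oligomerised lectin that your ELISA detects but that binds mannan weakly. A reducing western would hide this, because every form collapses to the same subunit. Rescue by recombinant lectin also suggests that their MASP-2 works, provided the preparation is MASP-free.

1. Capture their sera on mannan in calcium-containing buffer and detect with anti-MBL, including normal donors and an EDTA control. This is the quickest test, as poor binding places the defect before complement activation.
2. Run a non-reducing western on a 3 to 8% gel, loading equal amounts of MBL. Expect small forms and few higher oligomers. Size-exclusion fractions tested in both assays are a good fallback.
3. Sequence exon 1 for the codon 52, 54 and 57 variants, and type the promoter X/Y polymorphism, since a low-expressing normal allele makes heterozygotes more deficient. Include some concordant donors.

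If binding is poor but oligomers are normal, sequence the remaining exons for a carbohydrate-recognition defect. If binding is normal, probe the captured complexes for MASP-2 to check recruitment.

Should variants explain it, report your ELISA as total MBL, and use mannan capture or an oligomer-selective antibody pair for functional levels. Keep 1 M NaCl in the serum-binding step of the C4 assay to exclude classical pathway activation.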